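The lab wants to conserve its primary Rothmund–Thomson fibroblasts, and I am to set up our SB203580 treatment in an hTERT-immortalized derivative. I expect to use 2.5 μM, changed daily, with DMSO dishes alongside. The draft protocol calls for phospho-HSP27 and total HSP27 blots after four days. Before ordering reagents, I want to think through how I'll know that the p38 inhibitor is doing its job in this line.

What I know comes from young, cycling primary RTS cells, where this concentration takes away activated MK2 but doesn't reduce phospho-HSP27. That hasn't been established for telomerized cells, so I'll treat it as a possibility to check. With the draft as written, an unchanged signal couldn't tell me whether the drug or the marker had let me down.

I'll add total MK2 to the order and probe the same lysates. First I need a doublet in DMSO, or the MK2 test is uninformative. Next I need evidence that the top band is the activated protein and not just another isoform. It should get heavier after 45 minutes of 30 μM anisomycin and drop out with phosphatase.

Losing that band while keeping the bottom one would mean the inhibitor is acting, though not necessarily fully. Keeping both would send me back to check the drug and its delivery.

If phospho-HSP27 clearly drops along with activated MK2, the draft can stand. If only MK2 responds, I'll write it in as our readout and keep 2.5 μM to protect selectivity.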